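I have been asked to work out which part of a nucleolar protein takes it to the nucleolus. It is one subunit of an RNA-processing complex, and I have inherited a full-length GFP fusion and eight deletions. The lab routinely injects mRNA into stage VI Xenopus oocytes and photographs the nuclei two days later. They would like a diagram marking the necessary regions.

Before making nine mRNAs, I need to know whether the intact protein gives me any signal to lose. These oocytes have already built their nucleoli. If my subunit belongs to a stable core, its sites may be filled by old protein that rarely leaves, and even a correct fusion could fail to accumulate.

A successful partner would not settle this. Tagged Gar1 and Nhp2 collect in oocyte nucleoli, while Dkc1 and Nop10, from the same complex, do not detectably do so. Dkc1 needs embryos, probably because dividing cells keep making new complexes. That explanation is untested, so my own pilot must decide.

I will try the full-length fusion in both systems, with fibrillarin as a positive control. Oocytes get about 1 ng and one to three days. One-cell embryos get 100–500 pg, titrated to the lowest clearly visible dose, and are imaged after gastrulation. In unwashed nuclei, I will subtract background and divide nucleolar by nucleoplasmic intensity. The deletions go only into a system where that ratio clearly exceeds one.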